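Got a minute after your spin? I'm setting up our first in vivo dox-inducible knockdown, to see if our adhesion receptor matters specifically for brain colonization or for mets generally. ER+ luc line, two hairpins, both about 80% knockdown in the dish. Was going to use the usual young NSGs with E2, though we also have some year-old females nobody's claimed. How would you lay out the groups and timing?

Use young NSGs with E2 and inject about 100,000 cells intracardiac, so you can compare organs within each mouse.

- Run a nontargeting control and both hairpins on dox, with 10 to 12 mice each.
- Induce cells four days before injection and start 625 mg/kg chow a week ahead. To test outgrowth separately, add arms starting dox around day 14.
- Image on day 0, then weekly for six to eight weeks. Finish with ex vivo organ imaging and histology, since skull mets can mimic brain signal, and confirm knockdown in lesions.

Claim the year-old females too. Aged hosts can support brain and body mets without E2, and a receptor that looks brain-specific in young supplemented mice may matter systemically there. Take depends on the line, so give six control cells without E2 and follow them for about 16 weeks, with humane endpoints for body burden. If tumors take, repeat the knockdown before claiming specificity, allowing for losing a third to age.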